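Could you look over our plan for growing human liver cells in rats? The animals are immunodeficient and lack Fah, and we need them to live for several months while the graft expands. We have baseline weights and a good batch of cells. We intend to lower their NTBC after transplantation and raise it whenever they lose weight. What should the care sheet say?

Put rescue dates on the sheet. In these rats, weight is an unreliable guide to liver damage, so waiting for a drop risks rescuing too late, even on reduced NTBC. From one week before transplantation, repeat 7 days at 0.2 mg/L followed by 4 days at 5 mg/L. Never lengthen the low phase, since nine days can kill roughly half. Weight loss or illness can only bring rescue forward or prompt a humane endpoint. Evidence for these timings is thin, so first check survival and liver injury in a few untransplanted rats.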